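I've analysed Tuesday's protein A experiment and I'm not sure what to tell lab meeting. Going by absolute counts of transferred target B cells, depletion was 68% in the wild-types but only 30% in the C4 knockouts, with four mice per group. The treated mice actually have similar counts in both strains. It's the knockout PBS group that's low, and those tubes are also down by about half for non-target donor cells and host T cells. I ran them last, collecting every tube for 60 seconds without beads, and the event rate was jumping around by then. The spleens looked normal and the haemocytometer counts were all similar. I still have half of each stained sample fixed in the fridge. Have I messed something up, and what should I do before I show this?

This looks like an acquisition fault, probably a partial clog or air in the line, and it's recoverable. Timed counts depend on steady flow, and your non-target cells and host T cells halved too, despite normal haemocytometer counts. Undercounting the knockout controls twofold turns about 65% depletion into 30%, which accounts for essentially your whole difference.

You can check today with the existing files. Plot events against time for those tubes, then calculate the ratio of target to non-target donor cells for each mouse. Depletion is one minus the treated ratio divided by the mean PBS ratio for that strain, which cancels out the volume acquired.

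Then rerun all the fixed samples in the next day or so, before tandem dyes deteriorate further. Clean the cytometer, filter and resuspend each sample, add counting beads and alternate between groups. Without beads, multiply the target frequency among leukocytes by each spleen's haemocytometer count. If those tubes are still low with beads, cells were probably lost during staining, and the ratio remains your best readout.

At lab meeting, show the ratios for individual mice and explain the counting problem. If they come out as expected, say that depletion looks similar without C4, although four per group can't exclude a modest effect.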